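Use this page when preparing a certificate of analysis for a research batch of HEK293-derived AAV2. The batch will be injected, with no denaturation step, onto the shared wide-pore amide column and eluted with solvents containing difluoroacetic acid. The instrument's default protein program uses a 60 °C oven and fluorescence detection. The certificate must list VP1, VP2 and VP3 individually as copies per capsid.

1. Change the oven to 25 °C and let it equilibrate. At the default setting, VP1 partly merges with VP2 and inflates it, leaving VP1:VP2 about twofold low and sometimes reversing their rank.

2. Confirm that the trace falls nearly to baseline between VP1 and VP2, the last two peaks. Matching replicates are insufficient, because overlapping peaks also repeat well.

3. Multiply each peak's fraction of the total area by 60, including the small peak after VP3 in that total. Without calibration, this yields apparent copies.

4. Enter only the 25 °C values on the certificate.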